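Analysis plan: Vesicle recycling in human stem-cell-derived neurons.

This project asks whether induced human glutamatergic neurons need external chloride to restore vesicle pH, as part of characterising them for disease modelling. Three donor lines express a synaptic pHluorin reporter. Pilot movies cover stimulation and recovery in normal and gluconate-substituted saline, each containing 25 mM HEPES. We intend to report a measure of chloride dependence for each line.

In low chloride, the pH at which a recycled glutamatergic vesicle settles can depend on how much buffer it carried in. An elevated endpoint in gluconate is thus ambiguous even with identical HEPES in the control. This rests on limited rodent culture evidence, so we will test it in each human line.

Every line will be recorded in six baths: chloride, gluconate or methanesulfonate, with either 5 or 25 mM HEPES, introduced shortly before acquisition. Methanesulfonate contributes no buffering of its own. Boutons taking up luminal VGAT antibody will be analysed apart.

The first outcome will be the freely fitted offset of an exponential decay, after scaling baseline to zero and the end of stimulation to one. The second will be the decay constant of fluorescence protected from an immediate post-stimulus MES wash (pH 5.25, about 5 Hz imaging), checked against unstimulated washes.

Only changes shared by all four low-chloride baths will count as chloride dependence. An offset lost in 5 mM HEPES or methanesulfonate will be classed as buffer-dependent. One that persists throughout will prompt retrieval and free-calcium checks.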